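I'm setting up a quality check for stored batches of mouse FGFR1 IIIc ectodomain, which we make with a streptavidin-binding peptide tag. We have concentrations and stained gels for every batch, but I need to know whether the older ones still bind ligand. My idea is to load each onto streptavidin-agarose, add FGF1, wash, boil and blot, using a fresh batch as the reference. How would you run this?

I would change the ligand to FGF2, even though it is the more basic protein. Streptavidin-agarose can retain plenty of FGF1 on its own, so a spoiled batch could give a convincing band and pass your check.

Load equal amounts of ectodomain for an hour at 4°C and wash. Set up the same volume of unloaded beads, then give every tube 5 µg FGF2 for another hour in the cold. Wash with 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.3% Nonidet P-40, followed by PBS. Elute in Laemmli buffer and probe for both proteins.

Score each batch by subtracting the unloaded-bead FGF2 signal and dividing by captured ectodomain. The recipe rests on limited work with lysates, so first make sure your fresh batch recovers far more ligand than unloaded beads. If it does not, adjust bead volume and wash number. Include lower FGF2 doses as well, since saturation can conceal weakened affinity.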